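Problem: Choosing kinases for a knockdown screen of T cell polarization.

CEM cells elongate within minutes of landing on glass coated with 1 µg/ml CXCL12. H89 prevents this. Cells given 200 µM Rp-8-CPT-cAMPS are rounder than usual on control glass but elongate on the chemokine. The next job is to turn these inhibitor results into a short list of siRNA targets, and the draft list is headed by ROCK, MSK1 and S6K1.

This pattern can arise even when PKA drives the response. H89 competes with ATP, but the Rp compound competes with cAMP, so a stimulus that raises cAMP can overwhelm a dose that works at rest. Roughly, IC50 = Ki × (1 + [cAMP]/Ka), where Ki is the inhibition constant and Ka is the cAMP concentration for half-maximal activation. Although CXCL12 signals through Gi, it quickly raises cAMP in CEM cells, partly through calcium. A screen confined to H89's other targets could therefore omit the kinase you want.

Before ordering siRNAs, do the following. The first step matters most.

1. Keep the antagonist at 200 µM for 30 minutes and dilute the coating, including 0.3 µg/ml. Use a dose at which vehicle controls still clearly elongate. Soluble chemokine needs its own titration.
2. At five minutes, calculate roundness as 4 × area/(π × major axis²). PKA inhibition rounds resting cells, so subtract each treatment's own unstimulated value and test whether the induced change shrinks.
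3. Image cAMP and PKA biosensors every ten seconds after adding soluble CXCL12. Look for activation before elongation. Repeat after 30 minutes in 20 µM BAPTA-AM to test calcium dependence.
4. At the full chemokine dose, compare cell-permeant Ht31 (20 µM, one hour) with its inactive control. It displaces type II PKA from anchoring proteins without competing with cAMP.

If PKA activates first, the antagonist works on the weaker coating, and Ht31 agrees, build the screen around PKA subunits and their anchors, and report both doses. If cells elongate while the biosensor shows that PKA is suppressed, your draft list is justified. Otherwise, the question is unresolved and PKA should stay on the list.

The competition explanation is inferred, mostly from drug effects in one cell line. Check it by seeing whether PKA activity escapes the antagonist at the high dose.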